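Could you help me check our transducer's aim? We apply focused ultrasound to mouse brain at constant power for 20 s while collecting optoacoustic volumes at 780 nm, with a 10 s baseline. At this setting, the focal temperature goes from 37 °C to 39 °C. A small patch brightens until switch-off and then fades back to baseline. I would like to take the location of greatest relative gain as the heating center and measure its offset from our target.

Your focus reaches only 39 °C, far too cool to coagulate brain in 20 s, so your plan is sound. The greatest gain becomes misleading during ablation, when coagulation increases scattering and probably cuts the light reaching the core. The center can then dim while it is still being heated. Here, warming simply raises the Grüneisen parameter, which governs how efficiently absorbed light produces sound. The uninterrupted rise and full recovery agree with that reading.

Take each voxel's baseline median B and calculate (S − B)/B from its signal S. Mask voxels whose baseline is near noise, since their ratios are unstable. Average the last second of sonication, smooth lightly and find the center of the patch with the largest gain. Subtract the target coordinates to obtain your offset, move the transducer and repeat after the tissue has cooled.

Labs report mixed results on how coagulation appears in these images, so check reversibility directly. A repeat exposure should reproduce the curve, and an unsonicated region should remain flat.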